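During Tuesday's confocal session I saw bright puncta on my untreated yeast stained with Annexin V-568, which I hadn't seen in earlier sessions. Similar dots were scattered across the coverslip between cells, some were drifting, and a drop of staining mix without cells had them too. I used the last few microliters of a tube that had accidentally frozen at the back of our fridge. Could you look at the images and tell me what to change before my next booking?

I can't see the images here, but drifting dots that also appear in cell-free mix point strongly to conjugate aggregates, probably formed on freezing and concentrated in the last few microliters.

1. Use a fresh tube, stored dark at 2 to 8 °C, away from the fridge's back wall.
2. Spin it at 10,000 to 15,000 g for 5 to 10 minutes in the cold and pipette from the top.
3. Make fresh binding buffer and filter it at 0.2 µm before adding the conjugate. Avoid phosphate, which precipitates calcium.
4. Before your booking, check drops of buffer alone and complete mix on any fluorescence microscope. If both are clean, you're ready. Dots in buffer alone implicate the buffer or glass.

Repeat Tuesday's samples with an untreated control at your earlier settings, since aggregates on cells can't reliably be distinguished from real staining.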